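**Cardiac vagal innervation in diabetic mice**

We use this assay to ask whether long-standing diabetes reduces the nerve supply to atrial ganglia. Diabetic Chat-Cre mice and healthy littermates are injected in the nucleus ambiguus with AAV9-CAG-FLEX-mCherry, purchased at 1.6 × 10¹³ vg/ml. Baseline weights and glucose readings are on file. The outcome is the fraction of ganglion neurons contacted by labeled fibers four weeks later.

1. Always prepare a tenfold dilution, such as 3 µl of vector plus 27 µl of cold sterile PBS. Ventrolateral medullary AAV can reportedly cause sudden illness two to three weeks later, which could end the experiment early and be mistaken for worsening diabetes.
2. Space three right-sided 50 nl injections roughly 300 µm apart lengthwise, because cardiac neurons are dispersed. Allow five minutes before retracting each time. The total is 2.4 × 10⁸ vg.
3. Run a four-week pilot in both groups. The evidence for this dose is informal, and diabetic animals may tolerate it differently.
4. Agree on humane endpoints and inspect breathing, activity and weight daily, continuing after wounds heal. Late deterioration calls for less vector in both groups.
5. Stain sections for mCherry and PGP9.5, then treat with 0.1% Sudan Black so that background does not hide fibers. Refine detection before increasing the titer.
6. Require expression in ChAT-positive ambiguus neurons and exclude animals with dorsal vagal motor nucleus labeling, since those cells also reach the heart.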